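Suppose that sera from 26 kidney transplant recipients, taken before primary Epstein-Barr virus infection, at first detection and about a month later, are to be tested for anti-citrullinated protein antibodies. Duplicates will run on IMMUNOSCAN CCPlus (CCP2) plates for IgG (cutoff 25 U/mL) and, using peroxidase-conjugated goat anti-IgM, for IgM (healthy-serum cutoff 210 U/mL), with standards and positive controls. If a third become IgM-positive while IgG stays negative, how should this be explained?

The IgM signal reports any IgM retained in the well, whether it recognises citrulline, the rest of the peptide, the blocker or the plastic. Primary Epstein-Barr virus infection activates B cells polyclonally, raising total IgM and producing polyreactive and heterophile antibodies. Healthy sera lack this surge, so their cutoff does not allow for it, and neither standards nor pre-infection samples control for it. Immunosuppression may blunt the response, but a moderate rise in background could still carry a third of patients over the threshold. With no citrulline-specific antibody at all, the expected pattern would be precisely new IgM positivity with negative IgG.

Rheumatoid factor could add signal by binding IgG retained in the well, but the negative IgG results make that a lesser contributor.

The likeliest explanation is therefore infection-associated, citrulline-independent IgM binding, and the result should not be reported as induction of anti-citrullinated protein antibodies awaiting a class switch. The deciding test is to run the same sera on matched arginine-containing control peptide and peptide-free blocked wells, alongside total IgM. Similar binding to both peptides would indicate nonspecific reactivity. Only clear preference for the citrullinated peptide, ideally with selective competition by its soluble form, would support a true IgM response to citrulline.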